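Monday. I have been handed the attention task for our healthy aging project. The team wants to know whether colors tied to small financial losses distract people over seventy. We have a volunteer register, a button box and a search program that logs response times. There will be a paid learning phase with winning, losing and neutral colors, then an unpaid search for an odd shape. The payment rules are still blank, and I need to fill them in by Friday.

My instinct is to fine misses heavily so everyone keeps trying. But then finding the losing color saves money, and I might just measure reward learning again. I need the expected payoff for a hit, minus that for a miss, to be negative.

So wrong and late answers get zero, whatever the color. Hits on the losing color take away 10¢ four times in five and add 10¢ the fifth, at random. The winning color mirrors that, and neutral pays nothing.

Won't they just stop? People generally carry on when told simply that winning and losing are possible. I can't assume that at this age, so I'll pilot the deadline and plot accuracy and timeouts by color and block.

Even slightly lower accuracy would mean fewer chances to learn the losing color. I'll have the program always serve the color with the fewest hits, choosing randomly among ties.

Someone could also look for that color in order to sit the trial out. I'll ask what drove their earnings and test whether mentioning color interacts with distractor condition. No loss capture and no interaction would make that story less likely, though still possible.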